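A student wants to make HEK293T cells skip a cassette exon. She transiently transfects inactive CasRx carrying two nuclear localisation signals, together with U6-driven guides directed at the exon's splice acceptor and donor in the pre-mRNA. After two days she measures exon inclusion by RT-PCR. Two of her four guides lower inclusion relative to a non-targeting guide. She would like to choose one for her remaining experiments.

**Question 1. When does U6 expression hold back a Cas13 blocking experiment?**

It does so when Cas13 must act in the cytoplasm, for example at a start codon or miRNA site. U6 guides stay mostly nuclear, so even an exported protein may block weakly or fail. The remedy there is a U1 cassette with a +1 adenosine, no Sm site or stem-loop 4, and the native downstream region and 3′ box, which gives capped, exported guides.

**Question 2. Does that apply to her experiment?**

No. Her target is pre-mRNA being spliced in the nucleus, and her CasRx is directed there too. U6 already puts the guide beside both. Exporting it would move it away from its work.

**Question 3. How should she proceed?**

She should keep U6 and nuclear CasRx. For each guide, she calculates inclusion as included product divided by the sum of included and skipped products, in molar terms. She then compares independent transfections with the non-targeting control and chooses the guide that lowers inclusion most consistently, keeping the runner-up for confirmation.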